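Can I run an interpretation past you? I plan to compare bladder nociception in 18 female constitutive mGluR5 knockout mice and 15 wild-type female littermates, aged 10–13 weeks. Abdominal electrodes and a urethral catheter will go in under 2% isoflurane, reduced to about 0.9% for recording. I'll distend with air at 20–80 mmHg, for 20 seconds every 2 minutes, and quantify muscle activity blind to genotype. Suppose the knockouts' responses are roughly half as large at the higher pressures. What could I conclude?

Let's begin at the electrodes, which detect abdominal muscle firing. That signal depends on bladder stretch, sensory nerves, spinal and brainstem processing, and motor output. If mGluR5 made no difference anywhere along that chain, we'd expect the littermates' pressure-response curves to overlap. A halving tells us that deletion has changed something substantial.

Could we be seeing compensation for lifelong deletion? To mislead us completely, secondary changes would have to produce most of the deficit while the receptor itself contributed little in adults. Yet mGluR5 normally increases excitability in nociceptive pathways, so a smaller response is just what its direct loss predicts. Compensation that restores function would tend to shrink the difference. Developmental effects remain possible, but they limit how precisely we can assign the adult contribution without undoing the genotype comparison.

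What else could turn the signal down? Knockouts might be more deeply anaesthetised at 0.9% isoflurane, and this reflex is sensitive to depth. We have no particular sign of that here, and similar breathing rates and pinch responses during recording would make a twofold effect unlikely. Their bladders might also stretch differently, since mGluR5 participates in voiding control. Controlling pressure removes much of the dependence on capacity, though, so we'd need considerable wall remodelling to explain a halving at strongly noxious pressures. Neither alternative is as economical as reduced nociceptive transmission.

We can conclude that mGluR5 is needed for the full visceromotor response to noxious bladder distension in female mice under these conditions, supporting a role in bladder nociception. The remaining response shows that it isn't indispensable. We haven't located its site of action or measured conscious pain. To extend the claim to ongoing adult signalling, we'd give a selective antagonist acutely, expecting it to reduce responses in wild types and do little in knockouts.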